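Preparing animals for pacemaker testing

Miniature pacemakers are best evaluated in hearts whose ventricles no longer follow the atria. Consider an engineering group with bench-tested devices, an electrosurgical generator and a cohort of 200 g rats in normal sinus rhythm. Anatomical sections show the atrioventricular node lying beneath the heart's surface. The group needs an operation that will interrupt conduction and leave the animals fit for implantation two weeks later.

Although the node is buried, it can be destroyed from outside. Driving a live needle toward it is hazardous, because tissue bonds to the metal and tears during removal, frequently causing fatal blood loss.

Make the electrode from straight wire 0.8 mm in diameter, with its end smoothly rounded. Bluntness alone is insufficient: at 2 mm, contact with the aorta kills most animals.

In the anesthetized, ventilated rat, open the right third intercostal space and move the auricle aside with a pointed swab. Identify the fat pad beside the aortic root. Set the electrode lightly on the myocardium between the two, leaving a gap from the aortic wall, and give 25 W of coagulation for 3 seconds. P waves should become independent of a slow, regular escape rhythm. One further application is allowed if conduction persists after a minute. Observe closely for two hours.

Laboratories have not all had the same success. Before committing devices, pilot the settings and count how many operated rats show block at one, two and four weeks. Stability beyond that is unestablished.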